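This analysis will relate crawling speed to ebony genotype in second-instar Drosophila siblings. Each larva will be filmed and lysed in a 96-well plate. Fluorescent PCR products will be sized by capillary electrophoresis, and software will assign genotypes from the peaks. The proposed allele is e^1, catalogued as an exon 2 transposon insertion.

The usual first choice would be primers flanking the catalogued insertion. However, e^1 can yield wild-type-sized fragments there, so the software would probably call everyone wild type. Because reports are mixed, we will test our own dark homozygotes, and a normal-sized peak will exclude that assay.

Our default will be e^11, which lacks about 500 bp and detectable Ebony protein, despite elevated mRNA. We will sequence its breakpoints and flank them, expecting peaks near 700 bp for wild type and 200 bp for mutants. Known heterozygotes must show both before scoring begins.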